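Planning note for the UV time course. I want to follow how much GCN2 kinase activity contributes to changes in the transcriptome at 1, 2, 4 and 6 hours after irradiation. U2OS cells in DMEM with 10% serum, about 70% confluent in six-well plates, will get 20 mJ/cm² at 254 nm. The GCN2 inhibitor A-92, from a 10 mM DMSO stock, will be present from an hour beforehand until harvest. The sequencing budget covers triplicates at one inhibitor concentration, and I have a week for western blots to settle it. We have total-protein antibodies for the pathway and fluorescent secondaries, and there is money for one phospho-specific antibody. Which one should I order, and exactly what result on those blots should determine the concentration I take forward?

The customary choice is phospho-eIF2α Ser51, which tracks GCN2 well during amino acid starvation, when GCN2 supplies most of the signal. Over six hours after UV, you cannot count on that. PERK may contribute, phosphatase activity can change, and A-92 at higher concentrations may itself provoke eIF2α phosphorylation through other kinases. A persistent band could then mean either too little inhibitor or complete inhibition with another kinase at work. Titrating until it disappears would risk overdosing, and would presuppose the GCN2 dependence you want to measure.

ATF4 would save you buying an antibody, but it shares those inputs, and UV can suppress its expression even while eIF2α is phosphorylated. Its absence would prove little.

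That leaves GCN2 autophosphorylation at Thr899, but must a kinase stop phosphorylating itself at the dose that stops it phosphorylating its substrate? These are different reactions, so their dose responses need not coincide. Nothing in your plan reveals whether they separate, or in which direction.

The answer has come only from experiment, and the evidence so far is limited. In irradiated U2OS cells, around 5 µM A-92 can prevent the rise in phospho-eIF2α while Thr899 stays largely phosphorylated, and around 20 µM can raise phospho-eIF2α without UV. Chasing Thr899 could thus make you overdose or discard a working drug. Results vary between laboratories, so confirm the window in your cells.

Order anti-phospho-eIF2α Ser51. Test vehicle and 1.25, 2.5, 5, 10 and 20 µM in 0.2% DMSO, with and without UV, normalizing to total eIF2α. Start at two hours, then repeat the best doses at all four harvests. Take forward the lowest concentration that prevents the UV-induced rise without lifting the signal in unirradiated cells.

Because other kinases may contribute, include irradiated cells depleted of GCN2 by siRNA. If some of the rise survives a good knockdown, use that level as your target instead of increasing the dose to erase it.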